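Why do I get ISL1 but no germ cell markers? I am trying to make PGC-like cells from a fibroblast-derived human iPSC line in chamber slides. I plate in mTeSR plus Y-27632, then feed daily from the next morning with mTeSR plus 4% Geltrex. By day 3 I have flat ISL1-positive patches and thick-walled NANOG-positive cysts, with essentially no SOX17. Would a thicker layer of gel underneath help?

A thicker bed will not rescue this, and neither will adjusting density. You are describing amniotic tissue and epiblast-like cysts, the usual outcome when the Geltrex overlay starts a day after plating. Start it at about 2 hours and you should get mixed cysts in which amnion-like cells induce their neighbours to become PGC-like. Why the window is so early remains unresolved.

Use a plain 1% Geltrex coat, applied for at least an hour at 37°C. If you plate 30,000 cells/cm² at 09:00, change gently at 11:00 to mTeSR with 4% Geltrex, mixed cold. Both media need 10 µM Y-27632. Drop the inhibitor at 09:00 the next day, and keep 4% Geltrex in that feed and every daily feed afterwards.

Spare chambers should show ISL1 by 24 hours and SOX17-positive, ISL1-negative cells at around 36 hours. On day 3, look for small clusters sharing TFAP2C, SOX17 and NANOG, amounting to a few percent of all cells. SOX17 alone could be endoderm. Keep one chamber on your old schedule to check the explanation in your line.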